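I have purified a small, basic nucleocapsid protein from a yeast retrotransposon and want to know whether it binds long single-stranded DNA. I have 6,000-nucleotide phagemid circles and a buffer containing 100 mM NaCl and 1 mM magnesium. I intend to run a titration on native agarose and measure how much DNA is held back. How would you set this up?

Measure DNA running ahead of the control as well. Mature HIV-1 NCp7 shrinks dilute circles enough to speed them up, so retardation alone can miss binding. Start at 1 ng/µL DNA, about 3 µM nucleotide, and titrate through and beyond one protein per 8–10 nucleotides. Read a faster band as compaction, a slower band as probable coating, and smears or well signal as probable aggregation. The evidence comes mainly from one protein family, so establish your own thresholds. Check that diluting both partners favours any fast band, and confirm compact particles by atomic force microscopy.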